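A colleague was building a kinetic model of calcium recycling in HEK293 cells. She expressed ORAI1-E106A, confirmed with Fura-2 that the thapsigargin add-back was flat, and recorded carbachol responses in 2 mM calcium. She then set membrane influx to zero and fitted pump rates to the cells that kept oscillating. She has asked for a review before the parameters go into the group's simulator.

The cells used for fitting were still spiking with calcium outside. Pore mutants appear to permit influx that Fura-2 misses but that replenishes stores, so the flat add-back cannot justify setting influx to zero. Doing so could make the fit underestimate extrusion.

Before releasing the parameters, repeat the carbachol protocol alongside ORAI triple knockouts, and add 5 µM Gd3+ to oscillating mutant cells. If they outlast the knockouts and Gd3+ stops them, refit with a small entry term. Label that term as inferred, since these controls do not measure its size.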